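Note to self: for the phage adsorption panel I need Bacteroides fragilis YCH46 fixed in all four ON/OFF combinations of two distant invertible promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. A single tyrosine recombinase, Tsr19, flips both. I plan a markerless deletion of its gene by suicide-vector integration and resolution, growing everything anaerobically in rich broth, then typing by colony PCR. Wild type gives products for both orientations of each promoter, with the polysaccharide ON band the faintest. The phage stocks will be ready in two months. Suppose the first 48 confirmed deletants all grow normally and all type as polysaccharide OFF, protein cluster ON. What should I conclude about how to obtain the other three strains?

All 48 deletants grow normally and carry the same arrangement, polysaccharide OFF and protein cluster ON. Removing Tsr19 should freeze whichever orientations a cell held when the enzyme ran out, so these colonies are a sample of the states that existed before deletion.

Collecting every combination by deleting a recombinase works when the parent population contains each at a useful frequency. The wild-type PCR does not establish that. Endpoint amplification can make a clear band from a rare template, and the faint polysaccharide ON product already hints at a skew. Integration and resolution also pass through single colonies, so my deletants may be close relatives. Even if they were independent, finding none in 48 would only put the other states together below roughly six percent.

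Lethality is a poor explanation, because wild type contains both orientations of each promoter, and normal growth of this class says nothing about the missing ones. Nor does one recovered combination show that the two switches are coupled. A failed primer pair is unlikely, since the same reactions detect both orientations in the parent. Another recombinase driving everything to one state is conceivable, but simple sampling explains the result without it.

Picking more deletants would draw on the same skewed population, with the doubly switched state possibly very rare. Supplying Tsr19 temporarily would restart flipping, but might restore the same bias and would add a curing step. The existing deletant offers a better starting point, because any orientation I install there should stay put.

I conclude that the other three strains should be built directly. I will reverse each promoter segment by allelic exchange in one deletant, making both single changes in parallel and then reversing the second promoter in one of them. Two rounds should just fit within two months. I will verify both orientations in each final strain after passage. I am fairly confident of this route, and less so of the schedule.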